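Dear student,

A hurried reader, seeing plenty of the shell protein Gag in a pellet from culture fluid, would say that non-infectious virus-like particles had formed. Yet a mutant can give that band without recognisable particles, probably because aggregates on membrane scraps sediment too. A separation collects everything that travels together, wanted or otherwise.

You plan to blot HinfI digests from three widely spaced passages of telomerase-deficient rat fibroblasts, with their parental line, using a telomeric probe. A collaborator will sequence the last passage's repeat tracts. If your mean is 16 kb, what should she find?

Your fragment, like that pellet, holds more than its name suggests. Repeats stand where the particles stood, and uncut subtelomere where the scraps did, so expect her figure to be lower. In C57BL/6 mice the surplus is around 10 kb, enough to make very short telomeres look human-sized. For rats, a surplus that large is only my suspicion.

Inspecting the smear won't reveal it as microscopy might reveal scraps, so calibrate. Load equal amounts of all four digests on one pulsed-field gel, and regress mean fragment length on summed probe signal. Check linearity and agreement between gels, remembering that repeats inside chromosomes can distort the fit. Subtract the zero-signal intercept from 16 kb, and send her that as your prediction.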